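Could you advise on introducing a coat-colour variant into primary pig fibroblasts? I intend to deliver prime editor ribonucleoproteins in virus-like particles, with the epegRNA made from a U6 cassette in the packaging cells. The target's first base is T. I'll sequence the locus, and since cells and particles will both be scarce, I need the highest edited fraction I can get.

Keep the spacer at its native 20 nucleotides, even with that T. Prepending the usual G, when it mismatches, leaves only about a third to a fifth as much editing at some sites. This is known for MS2-loaded particles in cultured cells but isn't established in primary cells, so check your fibroblasts.

Package three guides in parallel: native, first base switched to G, and G-extended. Compare correct, indel-free reads at matched volumes below saturation, with replicates. Choose the stronger 20-nucleotide design unless extension wins beyond replicate noise.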